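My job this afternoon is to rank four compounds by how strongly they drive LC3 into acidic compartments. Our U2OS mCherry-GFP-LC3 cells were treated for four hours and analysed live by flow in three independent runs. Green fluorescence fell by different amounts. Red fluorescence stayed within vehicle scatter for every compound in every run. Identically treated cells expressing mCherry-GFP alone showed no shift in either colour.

A ratio would mislead me if mCherry were being degraded while GFP was quenched, since their shared loss would cancel. Here, red held steady under every treatment, and the control line shows no nonspecific effect. The ordinary ratio is appropriate and will reduce expression noise.

I'll calculate GFP/mCherry per cell, divide each well's median by the same-plate vehicle median, and rank the lowest values first. That ranks delivery, which is what was requested. Because mCherry stability varies between labs, I'll recheck it whenever we change compounds or timing.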